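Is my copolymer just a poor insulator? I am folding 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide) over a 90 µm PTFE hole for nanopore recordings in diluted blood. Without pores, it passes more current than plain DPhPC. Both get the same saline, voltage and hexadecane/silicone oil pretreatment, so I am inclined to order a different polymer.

Rejecting the polymer now could blame it for a leak caused by your pretreatment. This hybrid reportedly leaks with silicone oil but seals with hexadecane alone. DPhPC accepts either, so identical handling does not ensure comparable seals.

Take a silicone-free chamber and film, apply 4% v/v hexadecane in pentane, wait two minutes, and remeasure both compositions. Aim for under about 10 pA at 100 mV after subtracting the offset. The evidence is only qualitative, so try several membranes of each on both oils. Leakage confined to hybrids with silicone points to the pairing.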